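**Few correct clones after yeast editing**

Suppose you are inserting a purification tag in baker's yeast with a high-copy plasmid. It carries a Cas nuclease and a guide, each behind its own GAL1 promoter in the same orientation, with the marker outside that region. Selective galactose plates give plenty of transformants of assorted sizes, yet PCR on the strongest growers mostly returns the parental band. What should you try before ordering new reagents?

**Likely cause.** Taking the strongest growers may be selecting cells without the nuclease. In centromeric SpCas9 vectors, paired GAL1 promoters recombine, dropping Cas9 but keeping the marker, and the large colonies that result are seldom edited. A high-copy plasmid can be expected to undergo the same deletion, although its many copies could blur the link with size.

**First action.** Go back for small colonies, even if the tag should be harmless. This costs little.

**Check.** Before expanding the screen or rebuilding the vector, choose one uncrowded plate and run PCR across the target on 8 to 12 colonies of each size. Test several per group for the nuclease cassette too.

**What to do next.**

- If both sizes retain the cassette and neither is edited, suspect the guide and try a different one.
- If edits occur equally in both groups, stop using size to choose.
- If small colonies are edited and large ones lack both edit and cassette, pick only small colonies from now on and sequence those that pass PCR.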